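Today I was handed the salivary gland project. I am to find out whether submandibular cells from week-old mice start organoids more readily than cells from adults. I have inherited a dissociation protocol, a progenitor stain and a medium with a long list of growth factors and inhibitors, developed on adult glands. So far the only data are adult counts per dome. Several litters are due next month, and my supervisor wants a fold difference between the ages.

My first instinct is to feed everything the same medium, but ours was tuned to adults. In mouse pituitary, rich adult medium suppresses neonatal organoid formation enough to make very different ages look alike. Cutting back to RSPO1, EGF, a p38 inhibitor and cholera toxin releases the pup cells with no detectable change in adults. That evidence is narrow and concerns another gland, so I need to establish what applies here.

First, I will omit each supplement in turn and divide each count by the count from the same preparation in complete medium. Values above one matter as much as losses, because they point to something holding the pups back.

Second, I will build a reduced medium from the factors whose removal lowers yield and try that combination at both ages. Two redundant factors could each look dispensable until I drop them together.

Third comes the essential experiment. I will split at least three independent preparations per age between reduced and complete medium, seed 10,000 cells per dome, feed on one schedule and count before passaging.

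Fourth, I will compare ages within each medium and test the age-by-medium interaction, with preparation as a random effect. If the reduced medium lifts pup yield and preserves adult yield, it supplies my main comparison. If adults decline, the ratio is inflated and the recipe needs more work. If nothing lifts the pups, this gland may not have the problem.

Fifth, I will stain each starting suspension and report both organoids per cell seeded and organoids ÷ (cells seeded × progenitor fraction), since pups may simply have more progenitors. I will also confirm that the structures express salivary epithelial markers.

My supervisor will get an approximate fold difference for each medium. Whether the reduced one supports repeated passaging needs its own test.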